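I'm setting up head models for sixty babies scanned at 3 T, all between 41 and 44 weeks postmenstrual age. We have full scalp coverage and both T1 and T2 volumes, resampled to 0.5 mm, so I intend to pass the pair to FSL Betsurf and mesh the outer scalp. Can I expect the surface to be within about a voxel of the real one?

Your plan uses a second image because it is available, and that gives it influence whether or not it sees the boundary well. A fitting routine offered a crisp edge and a washed-out one can be led away from the crisp one.

Neonatal T2 has the weaker scalp contrast, and probably misleads Betsurf in this way. Your average error may well be just under a voxel, but expect the worst few percent of the surface to be off by about four voxels or more. The average would persuade you that the meshes were accurate everywhere.

Supplying T2 can make this surface substantially worse than T1 alone, and that holds from 32 to 44 weeks, so your babies' maturity is no protection. Start by thresholding T1 automatically with Otsu's method, fill the mask in three planes, and take a one-voxel boundary. This should equal T1-only Betsurf on average, with much smaller extremes. The evidence across scanners is thin, so compare those two against about a dozen hand tracings, and if their means are similar, choose by the 95th percentile and maximum.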